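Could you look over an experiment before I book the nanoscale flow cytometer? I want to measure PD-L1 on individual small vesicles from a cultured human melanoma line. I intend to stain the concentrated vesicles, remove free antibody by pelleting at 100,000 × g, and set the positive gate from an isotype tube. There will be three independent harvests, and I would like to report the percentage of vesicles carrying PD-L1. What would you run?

Start by adding vesicles from at least two cell types confirmed to lack PD-L1. Antibodies can stain preparations above isotype without their antigen, so expect that possibility here. The leading explanation is off-target attachment to the vesicles, with co-isolated debris and clumped antibody as less favoured candidates.

1. Harvest and process the negatives exactly like the melanoma vesicles. A lone negative can stay dark and hide the trouble.
2. Stain equal vesicle amounts with one concentration of the same PD-L1 antibody.
3. Keep the isotype, and add antibody alone and a known positive, such as CD41-stained platelet particles.
4. Reconsider the wash. Spinning at 100,000 × g can bring antibody aggregates down with the sample, making antigen-free vesicles look largely positive. Size-exclusion or TIM4-affinity washing can remove most of that signal. If your negatives or antibody-only tube light up, try one of these on all samples.

Quote a percentage only if the melanoma vesicles exceed every negative across your three harvests. Failing that, state that you detected no specific PD-L1 staining.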